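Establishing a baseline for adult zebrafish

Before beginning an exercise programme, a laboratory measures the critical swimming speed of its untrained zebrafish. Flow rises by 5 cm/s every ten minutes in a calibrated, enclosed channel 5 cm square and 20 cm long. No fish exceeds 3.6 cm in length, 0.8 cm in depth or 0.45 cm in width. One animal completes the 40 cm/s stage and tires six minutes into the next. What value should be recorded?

First consider the space available. Fish that fill close to a tenth of a channel's cross-section can score around a fifth too low, even after correction, so accurate work calls for about 2%. Here the body area is at most π × 0.8 × 0.45 / 4 = 0.28 cm², barely 1% of the channel's 25 cm², and the length exceeds the recommended four body lengths. The channel is roomy, and the normal calculation applies.

Add the completed fraction of the last increment to the preceding speed, and record 40 + 5 × 6/10 = 43 cm/s.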